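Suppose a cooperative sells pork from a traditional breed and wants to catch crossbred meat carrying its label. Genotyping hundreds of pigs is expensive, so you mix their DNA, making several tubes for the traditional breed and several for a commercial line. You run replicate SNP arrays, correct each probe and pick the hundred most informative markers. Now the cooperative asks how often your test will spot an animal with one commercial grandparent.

You'll be tempted to breed virtual pigs straight from those numbers. But imagine an allele that is common in the commercial line and rare in the traditional breed. If the array reads rare as absent, your simulated purebreds never carry it, although real ones do. That is one likely reason pools inflate Fst and flatter a test. A superb r² can hide this, and a held-out pool makes the same mistake.

So measure it. Type some pigs individually and as pools, preferably animals outside your probe calibration. Calculate panel Fst both ways against the same comparison herd, and note the gap.

Now make your simulation harder. Turn zeros into 0.025 and ones into 0.975. For every frequency f, draw from Beta(kf, k(1 − f)) with k at 200, and accept the first value closer to the other breed's. Why only closer? Because accepting both directions just adds noise. Treat both breeds, and reduce k until Fst falls by at least your gap.

Then breed your virtual pigs. Remember that this safeguard has been evaluated only on simulated hybrids, so check known crosses if you can.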